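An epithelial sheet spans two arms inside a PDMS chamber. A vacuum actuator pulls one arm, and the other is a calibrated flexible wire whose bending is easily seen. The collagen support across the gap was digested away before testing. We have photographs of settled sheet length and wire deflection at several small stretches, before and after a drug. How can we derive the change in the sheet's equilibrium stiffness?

Balance the forces first. Only cells bridge the gap, so their tension equals the wire's force, F = k_wire·δ, for deflection δ. A sheet extension ΔL then gives k_tissue = k_wire·Δδ/ΔL. Compare the force-extension slopes before and after dosing.

With PDMS underneath, the slope would become k_device + k_tissue, hiding the cells. One would then compare recoil time with a cell-free baseline, since tissue damping can still slow recovery, although mixed results between labs make a local check necessary. Here nothing shares the load, so the static slopes answer the question.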